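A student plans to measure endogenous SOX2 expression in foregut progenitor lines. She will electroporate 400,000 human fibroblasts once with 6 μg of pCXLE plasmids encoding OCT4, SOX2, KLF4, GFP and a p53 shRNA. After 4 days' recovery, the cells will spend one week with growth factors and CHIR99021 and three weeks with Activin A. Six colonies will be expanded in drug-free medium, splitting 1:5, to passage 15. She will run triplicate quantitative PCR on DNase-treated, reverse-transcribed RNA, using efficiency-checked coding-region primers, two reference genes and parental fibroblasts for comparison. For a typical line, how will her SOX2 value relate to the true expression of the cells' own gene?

A transfected fibroblast initially carries many plasmids and makes abundant vector SOX2 RNA. Coding-region primers cannot distinguish this from the cell's own transcript, and DNase does not remove it, so an early measurement would overstate endogenous expression. What matters is whether the cell's descendants still make it at harvest.

The pCXLE plasmids are oriP/EBNA1 episomes, which replicate and partition imperfectly and also tend to be silenced. The founding cell goes through roughly 10 or more doublings to form a colony, and fifteen 1:5 splits add about 35, with no drug selecting for retention. At a rough loss of 5–10% per division, only about 1–10% of cells would retain an episome, and the much faster loss typical of the first weeks should push that far lower. Residual transcript would have to rival the endogenous message to change the reading, which is unlikely in foregut progenitors expressing their own SOX2.

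Integration, or a growth advantage from retained plasmids such as the p53 shRNA construct, could preserve vector in an occasional clone. Direct inflation of the signal would still require the SOX2 cassette itself to remain present and active. Vector-specific PCR on cellular DNA would identify such an exception among the six.

For a typical line at passage 15, the measured SOX2 should therefore closely reflect the cells' own gene, with negligible plasmid contribution. It is best reported relative to the two reference genes, because fibroblast SOX2 lies near the detection limit and makes the exact fold increase imprecise.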